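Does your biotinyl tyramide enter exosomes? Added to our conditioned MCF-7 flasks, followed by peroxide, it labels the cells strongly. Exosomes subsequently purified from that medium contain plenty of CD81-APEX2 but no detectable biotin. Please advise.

Biotinyl tyramide crosses membranes, so it should enter exosomes too. The likeliest problem is labelling in the flask, which can label cells strongly yet leave exosomes blank, even with plenty of fusion. The reason is unsettled, but the exosomes are very dilute, and cells and medium may consume peroxide or quench radicals. Purifying afterwards won't rescue the signal.

I would harvest the medium before adding any reagent. Clear it at 300 g for 10 minutes and 2,000 g for 20 minutes, concentrate about tenfold by ultrafiltration, and pellet by polymer precipitation. Cover the intact pellet with 500 µM biotinyl tyramide in PBS for 30 minutes at 37°C, add fresh 1 mM peroxide for one minute, then quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, without disturbing the pellet. Remove free reagent before any pulldown, and include an unlabelled pellet because polymer also precipitates contaminants.

The next suspect is inactive APEX2, since a blot also detects enzyme lacking heme. Poor entry is less likely. To distinguish these, split one fresh preparation into four pellets: standard labelling, no peroxide, labelling with 0.05% saponin, and labelling after preincubation with about 1 µM hemin. Blot alongside your labelled cell lysate, blocking with BSA because milk contains biotin.

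If standard labelling works, the flask conditions were responsible. Rescue by saponin points to access, so try a longer incubation with 1 to 2.5 mM substrate. Rescue by hemin suggests supplementing the producer cells, but confirm with untagged exosomes because hemin has peroxidase activity itself.

If all remain blank, label the cells, then collect exosomes over the following hours, accepting that this reports proximity before release.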